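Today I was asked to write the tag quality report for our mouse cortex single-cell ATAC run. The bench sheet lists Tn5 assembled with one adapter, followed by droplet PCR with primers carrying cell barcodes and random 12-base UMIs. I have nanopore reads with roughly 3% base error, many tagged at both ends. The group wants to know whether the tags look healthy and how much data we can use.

The single adapter is what catches my eye. It makes each strand's ends complementary, so an untagged 3′ end can probably fold onto its partner and copy the strand's barcode and UMI. A healthy run should therefore show mostly matching UMIs, and 4^(−12) is the wrong benchmark. I will pencil in four fifths of dual-barcode reads, though that comes from just one platform and I need our own number.

I will reverse-complement one tag, reconcile cell barcodes, and set aside unresolved conflicts. Only 0.97^24, about 48%, of true UMI copies will agree exactly, so I need edit distances. My cutoff will sit between the two histogram peaks, low enough to exclude nearly all pairs shuffled within cells.

Matched reads count as usable, and their UMIs can repair each other. I will verify that they have diverse UMIs and inserts that align once. Unmatched and single-barcode reads also stay, without mutual UMI correction. Then I will deduplicate on cell and insertion coordinates. If I see few matches, I will suspect my tag orientation first.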